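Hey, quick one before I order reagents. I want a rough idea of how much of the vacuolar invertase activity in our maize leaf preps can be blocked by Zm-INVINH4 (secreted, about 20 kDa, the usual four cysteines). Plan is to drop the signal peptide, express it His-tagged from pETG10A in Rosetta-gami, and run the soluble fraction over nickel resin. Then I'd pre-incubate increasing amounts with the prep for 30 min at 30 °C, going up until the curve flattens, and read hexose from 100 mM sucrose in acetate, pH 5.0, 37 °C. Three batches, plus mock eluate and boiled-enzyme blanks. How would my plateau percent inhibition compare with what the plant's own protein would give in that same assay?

My first thought is folding. Those four cysteines form two disulfides that stabilise this kind of inhibitor, and ordinary E. coli cytoplasm would tend to keep them reduced. But Rosetta-gami carries the trxB and gor mutations that allow cytoplasmic disulfides to form, and taking the soluble fraction removes much of the misfolded material. Some inactive protein could still come through, so I ask what that would do to the curve. If only a third were active, you would need about three times as much to saturate the invertase, but you would reach the same plateau. Folding would have to fail almost completely to put saturation out of reach, which seems unlikely for a small protein with two disulfides in this host.

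Next I wonder about the tag and the absence of plant glycosylation. Inhibitors in this family bind through their folded protein surface and generally work without glycans. A small terminal tag might alter affinity somewhat, but that again would mainly change the dose needed. The plateau depends chiefly on how much of the activity in your prep comes from susceptible enzyme.

Then there are the binding conditions, since sucrose can protect some invertases and complex formation favours acidic pH. Your pre-incubation lets the complex form before sucrose arrives, and any protection afterwards would apply to the plant's protein too. I would just exchange the eluate and mock into assay buffer, so that larger additions don't bring in enough imidazole to raise the pH.

So I expect your plateau percent inhibition to be about the same as the plant's own protein would give in that assay, although reaching it may take somewhat more recombinant protein. For a rough estimate of the blockable fraction, I would go ahead and order.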